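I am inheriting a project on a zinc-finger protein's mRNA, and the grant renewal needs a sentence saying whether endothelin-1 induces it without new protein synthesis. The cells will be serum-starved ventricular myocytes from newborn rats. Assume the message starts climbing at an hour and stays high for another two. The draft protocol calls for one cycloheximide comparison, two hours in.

Matching levels at two hours wouldn't justify my sentence. Some endothelin-induced messages in these myocytes are clearly held back by cycloheximide at one hour and have caught up by two, and the draft would never show me that.

So I'll harvest as the climb begins and again an hour later, each time comparing no treatment, endothelin, cycloheximide and both together in three independent replicates. If induction resists the drug from the outset, I'll write "immediate early." If it is halved at first and then recovers, I'll write "probable second phase."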